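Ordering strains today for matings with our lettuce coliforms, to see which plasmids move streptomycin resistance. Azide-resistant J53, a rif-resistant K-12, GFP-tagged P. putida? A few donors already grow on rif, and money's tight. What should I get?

Get azide-resistant J53. It covers your rif-resistant donors, is streptomycin sensitive and suits coliform plasmids. P. putida is only worth buying if host range becomes the question.

Select on LB with 100 to 150 µg/mL sodium azide and 50 µg/mL streptomycin, plating each parent alone as a control. If a donor grows through, try 200 µg/mL azide, or select your own rifampicin or nalidixic acid resistant J53 mutant for next to nothing. Keep azide away from acid and out of the drains.

Mate overnight on filters at about 28°C as well as 37°C, since some plasmids transfer better cool. J53 needs proline and methionine, so failure to grow on minimal glucose agar is a cheap check that a colony really is the recipient.

If a multi-plasmid donor transfers at about 10^-7 or below, borrow another counterselectable, streptomycin-sensitive E. coli and compare what arrives, since recipients sometimes, though not always, recover different rare products.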